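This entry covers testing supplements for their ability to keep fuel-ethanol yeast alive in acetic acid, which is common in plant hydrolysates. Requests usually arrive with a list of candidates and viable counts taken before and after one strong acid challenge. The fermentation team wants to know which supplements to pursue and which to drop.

1. Titrate the acid on unsupplemented cells, holding pH, culture age, density, temperature and time constant. Acetic acid changes its mode of killing with dose, so equally lethal challenges may differ in whether anything can rescue the cells.
2. Select the lowest concentration at which killing levels off. Confirm that colonies remain countable, because empty plates can imitate a plateau.
3. Test every supplement at that concentration and at the strong challenge. This step matters most, since excess stressor can make a useful supplement look inert. In yeast dying in glucose alone, it can hide roughly three logs of protection. Similar masking by acid is an inference, which this pairing lets you check.
4. Include acid-free controls, but retain supplements that are harmful alone, because they may still protect.
5. Divide final by initial counts to obtain S, then calculate log10(S_supplemented / S_unsupplemented). Put a confidence interval on the difference between doses, because separate significance tests do not establish a difference.
6. Review both doses before dropping anything, and label benefits confined to the lower one as dose-dependent.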